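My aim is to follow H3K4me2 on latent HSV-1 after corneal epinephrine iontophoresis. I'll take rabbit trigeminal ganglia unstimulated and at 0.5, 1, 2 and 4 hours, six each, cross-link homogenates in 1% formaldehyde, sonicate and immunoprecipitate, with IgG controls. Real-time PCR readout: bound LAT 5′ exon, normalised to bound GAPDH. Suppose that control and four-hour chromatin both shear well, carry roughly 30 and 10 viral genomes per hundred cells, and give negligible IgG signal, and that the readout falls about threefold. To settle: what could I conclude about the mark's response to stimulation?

The obvious reading is that stimulation strips H3K4me2 from the LAT 5′ exon, leaving about a third by four hours. Good shearing and negligible IgG signal suggest that the pull-down is specific and that the drop in recovered DNA is real.

However, bound LAT depends on both how heavily each viral genome is marked and how many genomes went into the tube. Bound GAPDH corrects for the amount of cellular chromatin and the efficiency of precipitation, but it carries no information about viral load. That would be harmless if the groups had similar loads, but they carry 30 and 10 genomes per hundred cells. With identical marking on every genome, the four-hour readout would be a third of the control, which is the whole of the observed fall. Dividing the threefold drop in signal by the threefold drop in genomes leaves a ratio of about one.

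The load difference need not be a response to epinephrine either. Latent loads vary widely between ganglia, and each time point uses different animals, so uneven establishment of latency is more plausible than the loss of two thirds of the viral DNA in four hours. Whatever the cause, the arithmetic is the same.

I should therefore keep an input aliquot from every ganglion, calculate bound over input for LAT, and divide that by bound over input for GAPDH. I will do this at all five time points and compare by animal. The intermediate times need their own correction before I can say anything about a transient change, and the confidence intervals will show how large a modest effect could have been missed.

On these numbers, I cannot conclude that stimulation removes the mark. H3K4me2 per viral genome is roughly the same at four hours as in controls, and the lower readout is accounted for by fewer genomes.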